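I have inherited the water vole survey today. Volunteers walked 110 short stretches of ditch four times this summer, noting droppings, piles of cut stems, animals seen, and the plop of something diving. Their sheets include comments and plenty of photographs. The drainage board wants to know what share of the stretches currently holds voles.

If I count any sign as presence, I'll probably overestimate. Even a sighting could be a swimming rat. I need to grade each observation, since one sign type can supply both certainty and doubt: a clearly photographed vole within the stretch is unambiguous, while a glimpse is ambiguous.

Then I'll give every sign its own true and false detection probabilities, fitting y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where z is the stretch's unknown occupancy. Fixing f at zero for unambiguous records confirms some stretches, which lets me estimate p and f separately.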